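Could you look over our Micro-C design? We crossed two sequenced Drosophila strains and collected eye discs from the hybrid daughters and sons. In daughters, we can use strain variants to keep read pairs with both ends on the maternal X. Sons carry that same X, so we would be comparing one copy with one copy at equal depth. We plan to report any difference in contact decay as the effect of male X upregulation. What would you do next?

Reads assigned to one homolog still record the shape it had while paired with the other. Phasing removes inter-homolog contacts, whose share grows with distance, so it steepens the curve. A chromosome that really is alone apparently becomes more flexible, and simulations predict a shallower curve. Your comparison could thus show a gap with no upregulation at all.

Give pairing its own control. Build self-avoiding, semiflexible X polymers from 10 kb beads labelled by chromatin state. For daughters, start the copies together and tether roughly all active beads, three quarters of Polycomb beads and half of the rest. Then keep those labels, start the copies apart without tethers, and rerun the dynamics. Deleting inter-copy contacts from the first run would just repeat the phasing problem.

Collect contacts within 160 nm from a few hundred trajectories per condition, and fit log P = a + b log s over about 50–375 kb. Compare the change in b with the difference between sons and unphased daughters at matched coverage.

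The prediction comes from one model, so examine inactive chromatin separately. Lost pairing should flatten its curve as well.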